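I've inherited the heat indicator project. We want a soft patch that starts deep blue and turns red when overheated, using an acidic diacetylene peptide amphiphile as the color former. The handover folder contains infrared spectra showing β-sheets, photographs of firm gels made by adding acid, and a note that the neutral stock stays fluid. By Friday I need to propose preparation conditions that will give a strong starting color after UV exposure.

A quick proposal built on the firmest gel would mistake assembly for reactivity, and could leave us with a pale patch. Acid suppresses carboxylate charge and encourages gelation, but diacetylenes seem to need a specific orientation to join up. Neither the photographs nor the infrared spectra establish that. The fluid stock may already hold long fibers that react better.

I'll therefore begin with a pH 7 solution in water with no salt added, and make companions at pH 5 and 9, all near 5 mM. If we have analogues with one more or one fewer charged residue, they go in too, since either change can cost much of the color.

The deciding measurement is absorbance integrated over 400 to 700 nm, followed from 30 seconds to an hour of irradiation. I'll also calculate A640/A530, because a high ratio indicates the ordered blue polymer we want. Neither number is a percent conversion. Then I'll try smaller pH steps around the leader.

The patch can get its shape from a separate matrix. I'll try 50 mM amphiphile in 10% multiarm PEG, bringing each ingredient to the selected pH beforehand. The cross-linker goes in last, preferably a cationic one, since opposing the fibers' charge should give a stiffer patch. Once it sets, I'll irradiate under mineral oil until the slowest formulation's modulus levels off. I'm provisionally allowing 45 minutes with an intense 365 nm lamp.

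To verify reinforcement, I'll compare moduli before and after UV at 0.1% strain and 1 Hz, with a nonpolymerizing control. I'll repeat that under the patch's working conditions, since salty liquid could soften it severalfold.

Friday's proposal should say that the neutral starting point has thin support and the orientation argument is an inference. A different sequence, salt content or lamp means screening again.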